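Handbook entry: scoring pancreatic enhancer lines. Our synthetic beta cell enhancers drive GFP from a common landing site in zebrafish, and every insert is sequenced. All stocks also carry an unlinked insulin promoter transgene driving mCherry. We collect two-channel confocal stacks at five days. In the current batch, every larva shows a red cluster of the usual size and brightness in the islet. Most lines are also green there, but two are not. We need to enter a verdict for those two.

A dark line is ambiguous when its target cells might have vanished or changed identity, and it then needs an independent marker stain. Here, mCherry already shows normal beta cells in the very same larvae, so score as usual.

1. Read GFP within the red cluster, because that outlines the intended cells.
2. Enter both dark lines as having no detectable activity at five days. Skip additional staining, since it would repeat what the red channel shows.
3. Record larval counts with "no GFP in mCherry-positive beta cells," so readers can see the basis for the call.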